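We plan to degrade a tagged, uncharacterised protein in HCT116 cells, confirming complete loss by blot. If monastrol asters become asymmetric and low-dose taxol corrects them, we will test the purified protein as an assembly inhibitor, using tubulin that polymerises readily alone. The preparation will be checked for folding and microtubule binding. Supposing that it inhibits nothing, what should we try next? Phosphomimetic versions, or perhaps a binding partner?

Best answer: Most people would suspect a ruined preparation, but your folding and binding checks would make that less likely. Look instead at where the expected direction came from, which is an indirect symptom. When contrary defects can share a symptom, a failed confirmation may mean that the hypothesis is backwards. Your asters supply the only reason to expect inhibition, and briskly assembling tubulin could conceal stimulation. You might spend months modifying a perfectly active promoter.

Loss of a promoter can cause taxol-rescued asymmetry in HeLa cells, by an unknown route. The evidence is thin and inconsistent across labs, so treat it as something to test in HCT116.

Lower the tubulin to 2.5–5 µM, where buffer and BSA controls should not assemble, and add 1 µM protein with 1 mM GTP at 37 °C. Follow absorbance at 340 nm and look for filaments, because aggregates also scatter light. Then compare spindle regrowth with and without degradation after an hour on ice, including time zero. If the protein induces filaments and its loss delays recovery, call it a promoter despite the asters.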